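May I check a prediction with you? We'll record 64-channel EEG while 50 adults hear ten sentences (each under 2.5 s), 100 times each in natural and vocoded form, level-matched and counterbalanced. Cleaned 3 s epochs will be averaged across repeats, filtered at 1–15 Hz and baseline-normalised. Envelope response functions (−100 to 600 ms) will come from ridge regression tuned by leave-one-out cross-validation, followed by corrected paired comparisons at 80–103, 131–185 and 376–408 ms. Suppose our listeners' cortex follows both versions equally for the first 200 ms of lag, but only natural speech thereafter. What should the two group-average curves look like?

I start from what the curve measures: the weight linking the envelope to scalp voltage at each lag. Could regression invent peaks without any coupling? It can in one noisy fit, but averaging 100 repeats cuts random noise roughly tenfold, and averaging 50 listeners cuts it further. Without a stimulus-locked response, I would see small ripples around zero, far too weak to mimic a consistent difference between conditions.

I also wonder whether early activity could leak into later lags. Envelope autocorrelation, ridge smoothing and filtering all blur timing and can add small side lobes. That could soften the boundary at 200 ms, but shared early activity should leak similarly in both conditions, given comparable envelopes, scaling and regularisation. It is unlikely to create or hide a difference near 400 ms.

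I would therefore expect both curves to sit near zero at negative lags, then overlap through the early deflections, with no reliable difference at 80–103 or 131–185 ms. After about 200 ms they should separate, with natural speech retaining a late deflection while the vocoded curve settles towards zero. The 376–408 ms comparison should show the difference, provided the late response spans that window. Its polarity will depend on the electrode and reference.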